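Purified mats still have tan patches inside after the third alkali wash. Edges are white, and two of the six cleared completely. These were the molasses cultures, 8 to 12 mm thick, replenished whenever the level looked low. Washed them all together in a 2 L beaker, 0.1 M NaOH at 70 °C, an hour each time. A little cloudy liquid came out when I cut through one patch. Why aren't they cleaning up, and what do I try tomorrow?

Most likely the alkali isn't reaching the middle in sufficient strength. An hour is short for mats 8 to 12 mm thick, and six in one beaker shield each other and use up the NaOH. The cloudy liquid also suggests pockets between layers: even a small top-up can flood a floating mat and start a new layer above it, sealing in cells and molasses.

Tomorrow, cut through a patch and look at it edge on. A cavity or a seam that peels apart means a pocket, which needs slitting from the side, pressing gently and flushing with water. Solid tan cellulose just needs more time and fresh alkali. Either way, press the four mats between blotting sheets first so that they take up fresh solution, going lightly if final thickness matters.

Give each mat its own bath of at least ten times its volume of 0.5 M NaOH, at 80 °C for two to three hours with gentle stirring. Cover it loosely and wear goggles and gloves. Replace the alkali and leave overnight at room temperature, then repeat if the bath still colours. Keep to about this strength, because much stronger alkali can alter the cellulose. Holding the mats over a light lets you follow the patches without more cutting.

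Once they are clear, rinse for several days, until the liquid pressed from the centre is colourless and neutral. If you plan to compare all six, give the two white ones the same treatment.

If the pressed liquid runs clear but a tan stain remains, it is probably bound molasses pigment. Try about 1% hydrogen peroxide at pH 10 to 11 and 60 °C for 30 to 60 minutes in a vented vessel, on an offcut first since it can weaken the mat. For the next batch, clarify the molasses and supply all the medium at the start, or feed beneath the mat. If you need to feed from above, fix stainless steel mesh with roughly 1 mm openings at the starting liquid surface, so the first mat grows into it and cannot sink, then add about 1 mm of medium daily. Try one vessel first, since molasses may need a different feed rate.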